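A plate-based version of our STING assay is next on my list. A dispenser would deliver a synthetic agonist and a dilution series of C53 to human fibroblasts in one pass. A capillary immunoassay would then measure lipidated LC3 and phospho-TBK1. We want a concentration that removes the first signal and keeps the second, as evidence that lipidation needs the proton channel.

Capillaries tell me no more about STING's location than a blot does. In fibroblasts, C53 delivered alongside the agonist diABZI prevents STING from getting to the Golgi, and lipidation vanishes while TBK1 is still phosphorylated. That is exactly the pattern we would be selecting for. The surviving phosphorylation is likely to be C53's own doing, through clustering and activating STING. With most LC3 puncta forming after the Golgi, stranded STING might account for the entire drop.

Two dispensing passes cost little. I will give agonist first and C53 at Golgi arrival, ahead of lipidation, then lyse at two hours. I need to time that arrival with our agonist.

Since the transport defect is not consistent across labs, a sister plate will compare each compound alone, one-pass dosing and two-pass dosing across my concentrations. I will stain it for STING and Golgin97 at intervals up to 120 minutes.

I will program two passes and reject any concentration at which STING fails to reach and clear the Golgi.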